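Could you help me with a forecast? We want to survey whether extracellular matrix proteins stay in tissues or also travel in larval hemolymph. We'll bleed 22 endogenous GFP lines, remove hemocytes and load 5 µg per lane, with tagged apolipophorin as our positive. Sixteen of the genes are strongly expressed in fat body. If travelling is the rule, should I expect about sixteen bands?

Your survey sorts proteins into two classes, and one class is assigned whenever nothing is seen. In any such scheme, every technical failure lands on the same side, inflating that class.

For you, the inflated class is "stays in tissues". Anti-GFP blots at this loading can miss half or more of circulating proteins. Probably some fusions are poorly secreted, some lose the tag and some are too faint for the background. Even if all 22 travel, nine or so bands wouldn't surprise me, and you might decide that travelling is the exception. That figure rests on thin evidence. Nor would I bet on your sixteen in particular, because transcript level has not proved a guide to which proteins appear.

For a forecast you can use, expand your single positive into a set of five or more proteins already known to circulate. Choose tags like yours, and cover the abundances, sizes and processing of your matrix proteins. Treat and score them just like the survey lines, with untagged and intracellular GFP controls, and count those that fail. The fraction detected, times 22, is roughly what you should see if everything travels. Compare your total with that, and leave individual blanks unclassified.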